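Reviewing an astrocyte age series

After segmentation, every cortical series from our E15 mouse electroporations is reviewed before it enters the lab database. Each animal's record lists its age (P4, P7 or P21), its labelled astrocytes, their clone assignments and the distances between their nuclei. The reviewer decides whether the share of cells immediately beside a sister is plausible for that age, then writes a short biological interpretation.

1. Calculate 100 × cells within one nuclear diameter of a sister (about 6 µm in three dimensions) / labelled astrocytes scored. A consistent threshold keeps ages comparable.
2. Anticipate approximately 20% at every age. Separation slows as division wanes, apparently leaving sisters together, so abundant P21 pairs imply neither faulty segmentation nor ongoing proliferation.
3. Base any statement about division on EdU or Ki67, because proximity cannot distinguish new pairs from old ones.
4. Compare against our own controls before rejecting a series, as this benchmark has limited support.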